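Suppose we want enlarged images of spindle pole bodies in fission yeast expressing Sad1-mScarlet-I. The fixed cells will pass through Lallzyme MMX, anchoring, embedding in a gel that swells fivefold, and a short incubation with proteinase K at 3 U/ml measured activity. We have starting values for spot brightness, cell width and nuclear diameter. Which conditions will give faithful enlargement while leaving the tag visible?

Keep protease inhibitors out of the Lallzyme step. Fixed cells follow a swelling gel only after enough protein has been cut, and conceptually:

total proteolysis = Lallzyme's share + proteinase K's share.

We have already minimized the second term to spare mScarlet-I. Removing the first with PMSF therefore leaves too little, and cells expand poorly. Signal must be saved elsewhere, so omit detergent before wall digestion and add 0.05% fresh glutathione against polymerization radicals. Lallzyme's share is inferred, so verify that cell width and nuclear diameter each grow about fivefold.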